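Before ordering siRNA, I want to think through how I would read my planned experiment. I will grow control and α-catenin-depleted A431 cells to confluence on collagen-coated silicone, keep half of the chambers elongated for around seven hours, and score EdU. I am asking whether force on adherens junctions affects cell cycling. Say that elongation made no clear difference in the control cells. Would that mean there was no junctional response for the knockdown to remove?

I could not conclude that. A flat response is what confluent A431 cells give under stretch alone, even though stretching them with focal adhesion kinase (FAK) inhibited brings out a drop that needs junctions. Stretch switches on FAK too, and its push toward growth probably covers the drop. Other labs' results are not uniform, so I need to see this for myself.

My first job is therefore to run elongated and resting chambers with vehicle next to a pair with 10 µM PF-573228, present from two hours before stretch until fixation. I will blot for FAK phospho-Tyr925 to make sure that stretch raises it and the drug prevents that. Then I will divide elongated by resting EdU fractions. If the sheets stay attached and resting cells label well, a smaller ratio with the drug would fit masking, and I would confirm it with another FAK-blocking approach.

The knockdown belongs where there is a drop to remove. I will order the siRNA and compare depleted and control cells, elongated and resting, under that same FAK inhibition.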